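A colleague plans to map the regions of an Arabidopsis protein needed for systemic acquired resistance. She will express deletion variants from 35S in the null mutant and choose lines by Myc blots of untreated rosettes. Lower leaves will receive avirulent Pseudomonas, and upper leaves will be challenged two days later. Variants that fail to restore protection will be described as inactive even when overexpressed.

That description needs evidence from infected leaves. Pseudomonas infiltration can reduce 35S output in Arabidopsis within about a day, although other laboratories find steady or increased output, and the discrepancy is unresolved. Her untreated blots could mislead in either direction.

She should add wild type and sample infiltrated and mock leaves from no fewer than three plants per line and treatment. Lower leaves should be taken at 14 to 20 hours, and challenged leaves when resistance is scored. Myc cannot show what wild type makes, so she needs an antibody to a region the variants retain, normalised to total protein. RT-qPCR of a retained segment, with infection-stable references, would answer for transcripts. Wherever infection shifts a level, she should quote the shifted value.

A local drop is no reason to discard a line that rescues, since distant protection can survive such a drop.

I would approve the plan with this addition, reserving her description for variants that clearly exceed infected wild type and leaving the other failures unclassified.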